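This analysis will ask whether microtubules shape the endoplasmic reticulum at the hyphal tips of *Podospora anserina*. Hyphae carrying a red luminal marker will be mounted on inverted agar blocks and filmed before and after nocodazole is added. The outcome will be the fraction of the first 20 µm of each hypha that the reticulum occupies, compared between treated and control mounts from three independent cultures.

An unchanged reticulum could simply mean that microtubules survived. In this preparation, bundles persist at up to 175 µM nocodazole, far above customary doses, but quickly all but disappear at 350 µM. That contrast is unquantified and results vary between labs, so we will first compare 30, 100, 175 and 350 µM in our own mounts, using β-tubulin-GFP and matched DMSO controls. We will adopt the lowest dose that clears bundles, measure only treated tips where diffuse fluorescence has replaced them, and report how many tips we exclude.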